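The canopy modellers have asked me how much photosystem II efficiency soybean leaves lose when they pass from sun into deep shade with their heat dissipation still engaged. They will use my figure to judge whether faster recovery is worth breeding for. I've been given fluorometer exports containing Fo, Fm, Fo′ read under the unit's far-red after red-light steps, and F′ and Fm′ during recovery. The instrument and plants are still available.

In deep shade most centres are open, so the modellers need open-centre non-photochemical quenching (NPQ). The familiar closed-centre value could exaggerate the loss. Yet raw Fo′ could conceal it, because far-red built into a fluorometer can lift the measuring intensity. Fo′ sits so little below Fo that a couple of percent could make a useful breeding target look unimportant.

My first job is therefore to restore the exported settings and measure something fluorescent but inert, with and without far-red. The ratio of those signals is g. I'll check a non-fluorescent blank for offsets as well. If there is a gain, I'll divide it out of every far-red reading.

Next I'll confirm the protocol and rerun it if necessary. It needs dark-adapted Fo and Fm, several red intensities to avoid chloroplast movement, Fo′ during some ten seconds of far-red, and F′ directly before each Fm′ pulse. Recovery needs pulses 30 seconds apart for five minutes. Any Fo′ inferred from Fm′ is unusable, having equal quenching built in.

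Photosystem I also dilutes the effect, so I'll subtract a constant from all readings, varying it around 30% of Fo. That leaves me ready to compute NPQclosed = Fm/Fm′ − 1 and NPQopen = (Fo/Fo′ − 1) × Fm/Fo, keeping the multiplier, which is worth fivefold or more.

Reopening allows time for relaxation, so I want a second estimate from the almost simultaneous pairs. Regressing Fm/F′ − 1 on NPQclosed should return NPQopen/NPQclosed as its slope and roughly Fm/Fo − 1 as its intercept. I'll drop actinic-light points and any others that aren't almost fully and equally open. I won't pool leaves, as photoinhibition and state transitions may displace their lines.

Once the estimates agree, I'll set P = Fm/Fo − 1. Open-centre efficiency is P/(1 + P + NPQopen), so the fractional loss is NPQopen/(1 + P + NPQopen). I'll send that over recovery time, with its photosystem I uncertainty. A borrowed Arabidopsis ratio wouldn't serve, since it varies even among genotypes.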